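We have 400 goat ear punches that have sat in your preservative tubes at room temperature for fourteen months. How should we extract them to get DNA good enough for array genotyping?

I'd use an overnight proteinase K digestion followed by a magnetic bead or silica column tissue kit in 96-well format. Punches that stayed submerged will probably be fine, but storage limits vary between preservatives, so first test 12 to 16, including the worst-looking tubes. Check the tube instructions before discarding any liquid, because some preservatives lyse tissue and will now hold much of the DNA.

1. Cut about 10 to 15 mg from each punch and freeze the remainder. Use a fresh blade, or bleach and rinse tools between animals.
2. Remove excess hair, rinse in PBS, blot and mince, since leftover salt or ethanol hinders digestion.
3. Add 180 µL of tissue lysis buffer and 20 µL of proteinase K at 20 mg/mL, and shake overnight at 56 °C. If soft tissue remains, add another 20 µL of enzyme for two to three hours.
4. Spin down hair and cartilage, which clog columns, and transfer the supernatant.
5. Bind and wash as the kit directs, remove residual ethanol, and elute in 50 to 100 µL of warm 10 mM Tris or low-EDTA TE.
6. Quantify with PicoGreen or Qubit, as absorbance overestimates yield. Aim for about 50 ng/µL in at least 20 µL, with A260/280 of 1.8 to 2.0 and A260/230 above 1.5, and confirm your provider's requirements.
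7. Run the pilot DNA on a 0.8% agarose gel. Ideally most will be above 10 kb, although arrays tolerate moderate smearing.

Genotype the pilot if you can, and proceed if call rates reach about 97% or better. Concentrate dilute or salty extracts with a bead cleanup. For badly degraded samples, try the reserved tissue, then resample or ask about low-pass sequencing.

Salting out is a good alternative if cost matters more than labour, but avoid crude alkaline lysates. Put a blank in a different position on each plate, so that you can spot swapped or rotated plates.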